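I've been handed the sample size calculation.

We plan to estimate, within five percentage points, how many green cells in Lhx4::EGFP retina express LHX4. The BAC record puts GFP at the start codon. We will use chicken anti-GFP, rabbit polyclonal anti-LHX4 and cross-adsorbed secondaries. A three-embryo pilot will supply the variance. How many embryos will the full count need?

Secondary cross-reaction is the usual worry, but different hosts and cross-adsorption cover it. I'm more concerned that both measurements could hang on one molecule, since replication can't remove a fault common to every test. Tag and repeat antibodies can likewise both miss a repeat protein in tissue, possibly because it folds out of their reach.

This reporter keeps a short LHX4 fragment. If our polyclonal binds it, every embryo will score near 100%, the variance will be tiny, and I'll recommend too few animals for a meaningless count.

I must exclude antibody recognition of the fusion before calculating anything. I'll look for cytoplasmic staining against nontransgenic controls, sequence the junction, and stain cells transfected with the fusion. If they stain, I'll run the pilot with in situ probes for RNA absent from the transgene transcript, and size the study from that variance.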